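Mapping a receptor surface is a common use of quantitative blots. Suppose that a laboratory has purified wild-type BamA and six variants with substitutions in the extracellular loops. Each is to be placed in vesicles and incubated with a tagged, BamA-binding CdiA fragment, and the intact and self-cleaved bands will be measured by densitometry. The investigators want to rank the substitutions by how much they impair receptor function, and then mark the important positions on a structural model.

A ranking is possible only when wild-type receptor gives a signal well above background, and that depends chiefly on the lipid. It is natural to borrow E. coli polar extract from BamA folding assays. CdiA, however, is thought to insert itself after docking, without drawing on BamA's folding mechanism. In extract, wild type and variants alike can be expected to score zero, leaving nothing to map.

The appropriate starting lipid is DMPC. The permissive range is narrow, covering saturated phosphatidylcholines from C10 to C14, with activity increasing toward C14. The similarity of DMPC's thickness to that of the outer membrane may explain this, although that is unproven.

For each receptor, 200 µl of 10 µM protein in Tris-buffered saline (pH 8, 0.03% dodecyl maltoside) is combined with 40 µl of sonicated DMPC (20 mg/ml). A blank receives buffer in place of protein. The mixtures stand on ice for five minutes, and for another 30 after the addition of 8 ml of detergent-free buffer. Vesicles are collected at about 250,000 × g for two hours, resuspended in 200 µl and sonicated to translucency. Receptor recovery is checked on a gel so that all reactions contain about 2.5 µM BamA. CdiA is diluted from urea to 1 µM, and samples are withdrawn over four hours at a constant 25 °C.

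The N-terminal tag blot gives f = cleaved/(cleaved + uncleaved). At a common time point, each variant is scored as follows.

Relative activity = (f of variant − f of blank)/(f of wild type − f of blank).

At four hours, the blank should lie near 0.1 and wild type near 0.7 or higher, which leaves ample room to resolve defects. Earlier samples help to separate mild ones. Low scorers should be checked for proper folding and, by carbonate washing, for CdiA insertion. Because the lipid preference is established for only one fragment, the wild-type and blank reactions should be run first.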